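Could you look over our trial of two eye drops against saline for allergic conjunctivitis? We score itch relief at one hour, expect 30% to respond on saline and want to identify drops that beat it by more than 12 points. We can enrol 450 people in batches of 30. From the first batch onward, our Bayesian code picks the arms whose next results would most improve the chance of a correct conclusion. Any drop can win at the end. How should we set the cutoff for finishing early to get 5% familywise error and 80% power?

Leave the cutoff until you have checked that first look, because ten people per arm is very little. Your code drops arms by expected loss, which can breach 5% even if you always enrol all 450. The suspected reason is that it stops sampling a lucky treatment, or an unlucky saline arm, and carries that estimate into the conclusion.

1. Simulate 450 people in one stage. You need at least 80% power and error comfortably under 5%. Otherwise, reconsider the size or margin.
2. Enable dropping without early stopping, with every arm at 0.30. Increase the first stage in steps of 30 until at most 5% of trials select either treatment.
3. Check power at your hoped-for response rates. In both scenarios, record each stage's best decision and expected gain in the probability of being correct.
4. Replay those records over a range of cutoffs, stopping when the gain is at most the cutoff. Use the largest that meets both targets.
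5. Confirm the complete design with 5,000 new simulations per scenario.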